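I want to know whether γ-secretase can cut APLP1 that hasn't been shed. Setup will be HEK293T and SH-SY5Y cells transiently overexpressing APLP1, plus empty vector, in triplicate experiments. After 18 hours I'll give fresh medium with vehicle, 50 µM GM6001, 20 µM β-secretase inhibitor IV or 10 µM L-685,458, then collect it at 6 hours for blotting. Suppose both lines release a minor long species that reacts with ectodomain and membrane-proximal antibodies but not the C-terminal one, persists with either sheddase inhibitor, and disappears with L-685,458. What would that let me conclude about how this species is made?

I'll start with what the band contains. It has the ectodomain and the membrane-proximal region but lacks the tail, and it is longer than the ordinary shed forms. That places its end near or within the membrane. Cutting an already shed stub could only release a small peptide, and intact APLP1 in vesicles or debris would react with the C-terminal antibody.

Could overexpression force this by swamping the sheddases? It could certainly raise the supply of unshed protein and exaggerate this route's share. But extra substrate doesn't give an enzyme a reaction it cannot perform, and the question is whether γ-secretase can make the cut. Even severe saturation would leave that answer intact, limiting only what I could say about natural expression levels.

Next I consider what else the treatments do. The solvent is covered by matched vehicle, and the medium change means I'm mainly seeing new release. GM6001 inhibits metalloproteases broadly and inhibitor IV can affect BACE2, but that breadth only makes the band's persistence more informative. One sheddase could compensate for the other, though that would explain neither the extra length nor the loss with L-685,458. That compound can also inhibit signal peptide peptidase family enzymes, but they prefer type II membrane proteins, and APLP1 is type I. General toxicity or blocked secretion is unlikely to erase one band in six hours, and would show as loss of the ordinary shed forms on the same blot.

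I'd conclude that this species is very likely made by γ-secretase cutting APLP1 directly, without prior ectodomain shedding, as a minor route in both overexpressing lines. I wouldn't yet claim an exact cleavage site or a contribution at endogenous levels. Mapping the fragment's C-terminus by mass spectrometry would establish the site, and cleavage of purified full-length APLP1 by purified enzyme would formally prove directness.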